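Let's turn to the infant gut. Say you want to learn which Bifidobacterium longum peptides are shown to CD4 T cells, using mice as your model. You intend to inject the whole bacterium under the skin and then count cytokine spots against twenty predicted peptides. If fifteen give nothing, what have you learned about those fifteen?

They are still candidates. With Porphyromonas gingivalis in mice, this design can overlook a naturally presented epitope. That rests on one observation without a priming control, and whether it extends to Bifidobacterium is unsettled, so count your blanks as unresolved. Immunize with the peptides in adjuvant to expand the rare specific cells. Twelve days later, restimulate with peptides and, separately, killed bacteria. The first shows that the cells exist, and the second tests natural processing. Take all twenty through that, and pursue those that beat adjuvant-only controls on both.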